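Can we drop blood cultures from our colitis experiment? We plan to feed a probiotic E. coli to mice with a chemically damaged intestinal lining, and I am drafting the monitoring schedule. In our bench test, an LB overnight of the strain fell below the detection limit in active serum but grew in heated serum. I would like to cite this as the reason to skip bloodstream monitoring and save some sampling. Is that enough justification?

Best answer: Keep the blood cultures. You have shown that complement kills LB-grown cells, but anything crossing that damaged lining will have been living in a gut. The same strain can die in serum after LB and multiply there after glucose minimal medium, and cells fresh from mouse feces seem closer to the latter. That resemblance rests on few strains, so check yours.

Grow it side by side in LB and M9 with 0.4% glucose, using washed starters and no rich supplements. Match growth phase, wash, and immediately mix one volume with nine of active or heated serum. Include controls verified in both media. Divide the one-hour and three-hour counts by the starting count, keeping ratios above one, and repeat on other days.

If you can, also test bacteria washed from fresh feces of germ-free mice given your strain for five days. Do not culture them first.

Base the schedule on the highest survival in active serum. Persistence or growth removes your justification, although neither proves that the strain will escape the intestine.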